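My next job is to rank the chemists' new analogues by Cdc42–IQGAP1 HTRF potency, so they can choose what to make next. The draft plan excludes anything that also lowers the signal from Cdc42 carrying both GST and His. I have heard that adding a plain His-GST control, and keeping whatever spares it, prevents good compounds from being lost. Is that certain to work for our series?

Yes, it keeps a class of real disruptors that the draft rule loses. Some compounds lower dual-tagged Cdc42, spare His-GST and reduce co-immunoprecipitation of the native complex. That much is known.

It won't certify that our analogues bind. The connection with binding comes from leads that had already passed co-immunoprecipitation, which ours have yet to do. A poorly soluble analogue might give the same pattern by aggregating Cdc42, and I don't want the chemists optimising that.

I'll titrate every analogue against both controls at 100 nM protein, keeping antibodies and buffer the same. Those lowering His-GST at comparable doses leave the ranking. The rest stay, including any that touch neither control.

For those lowering only dual-tagged Cdc42, I'll try thermophoresis on GST-free Cdc42 and an unrelated protein with matching tag and label. Similar responses from both will move an analogue down. Binding may take around tenfold more compound than HTRF, so co-immunoprecipitation will decide wherever solubility ends a flat curve early.

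I'll rank everything that spares His-GST and recommend new synthesis around the analogues that these follow-ups support.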